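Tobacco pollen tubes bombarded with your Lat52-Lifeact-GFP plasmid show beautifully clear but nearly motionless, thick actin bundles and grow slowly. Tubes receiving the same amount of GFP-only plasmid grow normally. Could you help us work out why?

The likeliest cause is too much Lifeact-GFP. Lat52 is strong in pollen, and excess Lifeact can interfere with actin turnover, partly by competing with ADF/cofilin, producing static bundles and slow growth. Your healthy GFP controls argue against bombardment damage or poor medium.

1. Plot growth rate against fluorescence in your existing recordings, using matched settings. If brighter tubes are slower and more bundled, that strongly supports a dose effect.
2. Titrate the plasmid, trying 0.1, 0.25 and 0.5 µg per shot alongside your current dose, or lower if you already use that range. Keep gold and total DNA constant using empty vector.
3. Image earlier, around three to five hours after bombardment, before more protein accumulates.
4. Choose the dimmest usable tubes, growing as fast as your GFP controls. Look for fine, mobile shank cables, a dynamic subapical fringe and vigorous reverse-fountain streaming. The most photogenic tubes are often the most perturbed, so co-bombarding a soluble red marker helps you find the faint ones.

If even dim tubes are affected, try a weaker pollen-active promoter or stable lines selected for low expression and normal growth. Phalloidin staining of fixed, untransformed tubes will give you a reference for normal bundle thickness.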